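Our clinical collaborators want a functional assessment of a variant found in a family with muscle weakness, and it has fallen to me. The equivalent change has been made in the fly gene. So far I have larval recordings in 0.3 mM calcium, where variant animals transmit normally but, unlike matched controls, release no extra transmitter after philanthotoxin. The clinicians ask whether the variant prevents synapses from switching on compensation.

These recordings can't tell a response that never started from one that started but cannot show itself in low calcium. Normal baseline transmission doesn't settle it, and neither would tracing the effect to muscle. Since physiological calcium is taken to be about five times what we used, I could be reporting a failure that is absent in the animal.

The decisive step is to repeat the experiment at 1.5 mM. I need variant and control larvae, each treated and untreated, with magnesium fixed. I'll use two-electrode voltage clamp, because potentials that large sum nonlinearly and could disguise a shortfall.

Next I'll work out quantal content, which is mean evoked amplitude divided by mean miniature amplitude. Each comparison stays within one genotype and one concentration, and full compensation means a twofold rise if miniatures drop by half. I'll also revisit untreated release, which could prove weak at the higher concentration.

If the two concentrations disagree, I'll fill in 0.5, 0.7 and 1.0 mM. The change may be sudden, and I need its position in our saline.

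Then I'll set induction and recording calcium independently, incubating with toxin at 0.3 mM and exchanging to 1.5 mM. I must record right away, because seconds to minutes could suffice for new induction. Full compensation would argue that the trigger worked. As a second check, I'll cross the variant into a GluRIIA mutant, where induction happens chronically in life. Compensation there at high but not low calcium would again implicate expression.

Recovery plus a successful exchange lets me report that the variant makes expression calcium-sensitive in flies, which is still a real abnormality. Failure everywhere, with working controls, means compensation is lost across that range at an undetermined stage. I won't predict which, since the precedent for recovery is one pathway and its mechanism is unknown. Today's reply will say only that compensation fails at 0.3 mM, with induction and physiological calcium still to be examined.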